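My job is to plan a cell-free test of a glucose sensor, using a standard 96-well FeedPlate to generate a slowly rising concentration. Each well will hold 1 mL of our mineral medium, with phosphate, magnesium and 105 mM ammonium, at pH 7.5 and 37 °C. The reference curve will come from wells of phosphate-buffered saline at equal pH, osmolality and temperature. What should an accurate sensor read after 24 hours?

I notice that my reference and my test will sit in different liquids. That assumes the source responds only to the properties I have equalised. Whenever a source also responds to the chemistry around it, the difference gets blamed on whatever is being tested.

Here that would be the sensor, and the unshared ingredient that matters is ammonium. I couldn't deduce this from osmosis, but these plates are known to give about half as much measurable glucose in its presence, with the effect levelling off above roughly 20 mM. A reaction with ammonia inside the silicone may be responsible. So I expect around 3 mg per well in medium against 7 mg in saline, and I might reject a good sensor for reading low.

An accurate sensor should show roughly 3 g/L. I'll build the reference curve in the ammonium medium itself, running an independent glucose assay on three separate wells at each time and correcting for evaporation by weight. Then I'll judge the sensor against a fitted line that retains its intercept.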